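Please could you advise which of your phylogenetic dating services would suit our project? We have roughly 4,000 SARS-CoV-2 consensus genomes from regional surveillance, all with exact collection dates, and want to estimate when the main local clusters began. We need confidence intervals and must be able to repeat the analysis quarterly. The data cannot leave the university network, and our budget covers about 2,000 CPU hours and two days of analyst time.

I would choose a maximum likelihood workflow, using IQ-TREE and TreeTime on your university's own cluster. I can't confirm what any particular service offers, but your data restriction rules out externally hosted ones. Both tools are free and should fit comfortably within 2,000 CPU hours.

Align and check the genomes with command-line Nextclade, remove those with more than about 5% missing bases, and mask known problematic sites. Download public context sequences, favouring close relatives of your clusters, because without them separate introductions can merge into one misleadingly old cluster. Build the tree in IQ-TREE with GTR+G and the fast search option, rooted on Wuhan-Hu-1.

Run TreeTime with --confidence and --covariation, and a clock filter of about four interquartile ranges. Add --keep-root, or it will replace your root with one chosen by root-to-tip regression, which can misplace it. If sampling covers less than a year or so, set --clock-rate 0.0008 and --clock-std-dev 0.0004. Date major variants separately and exclude recombinants, since rates within variants tend to be lower than the overall rate. Report each cluster's common ancestor with its interval, noting that TreeTime gives 90% intervals by default and that the introduction itself may be earlier.

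Those intervals assume the tree is correct, so repeat the dating on 20 or so bootstrap trees for the important clusters. If a decision depends on one or two dates, BEAST on 100 to 300 genomes per cluster captures uncertainty more fully, but running it on all 4,000 would not suit your budget. LSD2 is a good faster alternative if the dataset grows substantially.

Spend the first analyst day setting this up in Snakemake or a local Nextstrain build, and the second reviewing outliers and clusters. Time a 500-genome pilot before the full run. For quarterly repeats, pin software versions and random seeds, and track clusters by their member samples, because node labels change between runs.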